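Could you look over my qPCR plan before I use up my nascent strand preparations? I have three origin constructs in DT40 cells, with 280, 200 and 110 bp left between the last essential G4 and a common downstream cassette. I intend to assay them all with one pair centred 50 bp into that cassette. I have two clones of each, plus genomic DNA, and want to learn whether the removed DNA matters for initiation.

Order two more pairs. Yours would sample 330, 250 and 160 bp from the G4, and signal varies enough over that range to flatter the shortest construct, perhaps twofold. Centre the amplicons 50, 130 and 220 bp into the cassette, respectively, so that all lie within about 20 bp of 330 bp. Calibrate each against that line's genomic DNA. Then run all the pairs on all the clones and plot enrichment against G4 distance. The position effect is too sparsely measured to correct by arithmetic, but overlapping curves would suggest that the removed DNA is dispensable for origin strength.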